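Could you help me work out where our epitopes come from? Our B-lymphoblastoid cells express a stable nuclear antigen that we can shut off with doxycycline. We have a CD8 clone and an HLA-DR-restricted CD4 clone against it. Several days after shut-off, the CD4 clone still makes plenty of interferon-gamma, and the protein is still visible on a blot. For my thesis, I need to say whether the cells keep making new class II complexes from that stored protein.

Most people would first extend the shut-off time course, but lasting recognition could reflect either durable old complexes or a continuing supply. Switching expression back on would not settle it, since fresh protein would confuse the source. You need to erase the existing display and see whether it returns. A long, cold acid treatment can do this even for class II, despite its reputation for resisting short washes.

1. Prepare three cultures: one still expressing antigen, one just switched off, and one switched off 48 hours earlier. Keep an unstripped portion of each.
2. Rinse the other portions in PBS and resuspend them gently in 0.131 M citric acid plus 0.066 M Na2HPO4, pH 3.1. Leave them on ice for 20 minutes.
3. Add excess complete medium, wash several times, and reculture, keeping doxycycline on the switched-off cells.
4. Collect stripped and unstripped samples straight away, through that day and over several more. Fix each for 10 minutes in 1% paraformaldehyde, quench for 10 minutes in 0.2 M glycine, and wash, so that nothing recovers in the assay plate.
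5. Test each clone separately, starting at 2,000 T cells per 100,000 targets, and read interferon-gamma after 18 hours. Titrate peptide to exclude saturation.
6. Subtract the response to antigen-negative cells from both values, then divide stripped by unstripped. Inspect the raw responses too, because the ratio becomes unreliable as the unstripped signal fades.

Only a handful of class II epitopes have been examined this way, so verify yours. Recognition must start near zero, or you should adjust the exposure. Check survival after treatment and reculture, and show that added peptide restores stimulation.

The delayed strip is your decisive condition. Substantial CD4 recovery with minimal CD8 recovery supports continued class II supply from stored protein. Transient CD8 recovery after the immediate strip is expected, probably from leftover messenger RNA and complexes already inside the cells.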